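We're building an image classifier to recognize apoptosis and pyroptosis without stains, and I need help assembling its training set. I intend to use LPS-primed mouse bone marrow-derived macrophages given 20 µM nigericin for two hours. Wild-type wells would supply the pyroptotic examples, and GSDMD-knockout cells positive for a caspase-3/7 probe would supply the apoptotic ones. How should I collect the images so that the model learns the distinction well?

Settle the stimulus first, because your two classes could end up looking the same. Nigericin can balloon knockouts despite their active apoptotic caspases, so you would be teaching the model that ballooning means apoptosis. The probe cannot validate those labels, as it also marks pyroptotic cells. ATP gives the shrunken, fragmenting knockouts you need.

Experience varies between labs, so make a small trial set. After three hours in 100 ng/mL LPS, give each genotype nigericin, 5 mM ATP, ATP plus an NLRP3 inhibitor, or nothing further. The inhibitor exposes blebbing that ATP causes by itself. Load the probe and 0.1 µg/mL propidium iodide two hours beforehand, and film for several hours from stimulation. Probe signal well before dye uptake strengthens an apoptotic label.

Nigericin is acceptable if your knockouts shrink with that clear lead. If probe-positive knockouts instead balloon with nigericin and shrink with ATP, and inhibition abolishes lasting fragmentation, limit the model to ATP experiments. Train it on ATP-treated cells of both genotypes, taking apoptotic frames before late swelling begins.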